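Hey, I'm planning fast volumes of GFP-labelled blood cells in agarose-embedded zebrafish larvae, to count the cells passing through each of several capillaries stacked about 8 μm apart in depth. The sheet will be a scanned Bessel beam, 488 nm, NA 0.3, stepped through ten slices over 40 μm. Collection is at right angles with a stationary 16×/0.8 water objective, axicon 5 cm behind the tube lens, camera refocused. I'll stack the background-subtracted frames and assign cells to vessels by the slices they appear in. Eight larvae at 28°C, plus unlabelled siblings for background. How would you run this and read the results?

The thing to work out is where your depth information comes from. The axicon extends the detection focus so that the objective can stay still. It costs some contrast and lateral sharpness, but blur of a micron or two would hardly affect counting whole blood cells. It does mean that everything illuminated across the 40 μm looks roughly in focus, so depth assignment rests almost entirely on the sheet.

That makes the Bessel side lobes important. At 488 nm and NA 0.3, the core is only about 1.2 μm across, but it is surrounded by rings roughly 0.8 μm apart, each carrying about as much power as the core. Scanning smears these into broad shoulders. To be harmless, they would have to fade well within 8 μm, whereas a beam with a rough usable length of 200 μm has rings extending some 20 μm or more to either side. A cell several microns thick integrates that light, so it can remain bright when the core is in the neighbouring capillary. Your extended focus then renders it as a convincing cell. Unlabelled siblings cannot correct this, because it is real GFP fluorescence.

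As planned, I would expect each cell to appear in many slices, possibly most of them, giving duplicate counts and apparent traffic in the wrong vessels. Cell movement between slices will also make the brightest slice an unreliable guide.

I would switch to a Gaussian sheet roughly 4–5 μm thick, which should cover a field of around 100–200 μm, or use two-photon Bessel excitation to suppress the rings. Measure the complete axial response with cell-sized beads or stationary GFP cells, checking that little signal remains at 8 μm. Then link detections into tracks, assign each track to a vessel by its axial intensity peak and lateral path, and count it once as it crosses a line.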